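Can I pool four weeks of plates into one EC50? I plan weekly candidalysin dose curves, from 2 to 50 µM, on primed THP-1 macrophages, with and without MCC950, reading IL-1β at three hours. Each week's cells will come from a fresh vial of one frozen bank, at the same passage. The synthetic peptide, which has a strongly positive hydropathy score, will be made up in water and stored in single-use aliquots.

Best answer: Most people would ask about cell drift, but using one bank at a fixed passage keeps that small.

An EC50 presumes that the concentration on the axis is the concentration in solution, which is doubtful whenever a hydrophobic compound starts in water. Any undissolved share is counted as dose while acting as grit, and cells that eat grit can mount a response to it.

With candidalysin, that share can be most of the stock, in particles a few micrometres across. Your four curves might agree nicely and still make the peptide look too weak. A drop with MCC950 might also be misread as its own mechanism, when engulfed particles are probably activating NLRP3. The evidence is narrow and other labs' results are mixed, so spend a preliminary week finding out.

Put fresh powder straight into neat DMSO at 1 mM, and keep a tolerated 1% DMSO in every well, including controls. Shift the range down to 0.1–10 µM, with most points at or below 1 µM. Measure LDH too, because IL-1β can fall at the top dose, probably from cytotoxicity, and that would spoil a sigmoid fit. Check the working dilutions for microparticles at 200× against vehicle before interpreting the inhibitor. If they are clear, fit the rising portion of each week's curve, and combine the four log EC50 values as independent replicates.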